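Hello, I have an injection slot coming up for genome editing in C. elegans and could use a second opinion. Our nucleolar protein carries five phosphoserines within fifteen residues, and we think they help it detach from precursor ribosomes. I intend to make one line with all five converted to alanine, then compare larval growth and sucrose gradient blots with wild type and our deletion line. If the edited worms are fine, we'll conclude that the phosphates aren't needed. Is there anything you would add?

Add repair templates that change only part of the cluster. Converting every serine can produce a normal phenotype where converting a few impairs growth and release. That is established for the yeast assembly factor Ltv1 and is an open question for your worm protein, so a healthy five-alanine line would leave you without an answer.

Number the serines one to five. Make lines with alanines at one to three, at three to five, and at one, three and five. You want several because different combinations have different effects.

Synchronize these alongside the five-alanine line, wild type and the deletion, and time their development. Blot the gradients for protein retained in the precursor fractions, and probe RNA for unprocessed rRNA. Retention in any partial line is evidence that the cluster matters, regardless of how well the five-alanine worms do. Follow the most defective subset with a glutamate version, which approximates the phosphates' charge imperfectly.

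For this slot, order all four alanine templates and inject them in the same session.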